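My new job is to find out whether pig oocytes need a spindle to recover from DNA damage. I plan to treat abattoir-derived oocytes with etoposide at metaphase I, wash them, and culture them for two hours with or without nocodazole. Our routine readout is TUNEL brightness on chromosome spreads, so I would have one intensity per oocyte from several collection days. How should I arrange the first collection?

This is close to a known trap. Mouse metaphase I oocytes recovering from etoposide lose more TUNEL signal in nocodazole even though they remain substantially damaged. That hasn't been established in pig, so my first collection will be split between TUNEL and an alkaline comet assay.

Both assays get undamaged, freshly damaged and recovered oocytes, each with and without nocodazole. I can't settle the matter with the first two stages alone, because in mouse they behave properly and the false drop only appears with recovery.

For each assay and drug condition, I'll work out the fraction of signal left in every replicate as (recovered − undamaged)/(freshly damaged − undamaged). Any claim that nocodazole improves repair will need a smaller fraction by comet, and I'll add a neutral comet if the claim concerns double-strand breaks.

If the two assays rank the groups alike, I'll keep TUNEL for later collections under these conditions. If nocodazole gives dimmer spreads but tails as long or longer, I'll answer the spindle question from the comets.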